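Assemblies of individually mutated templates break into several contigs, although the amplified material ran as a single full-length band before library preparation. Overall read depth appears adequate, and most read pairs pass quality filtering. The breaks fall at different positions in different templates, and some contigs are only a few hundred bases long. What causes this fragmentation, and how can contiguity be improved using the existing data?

The likeliest cause is thin coverage of individual templates, because uneven amplification hides behind good overall depth. Map reads back to the contigs and inspect the ends.

If depth dwindles, pool all runs, trim less aggressively, lower coverage cutoffs and try smaller k-mers. If depth holds or jumps, templates probably share stretches with too few distinguishing mutations. In that case, bin read pairs by mutation pattern against a reference, using conversion-aware alignment for deaminated templates, and assemble each bin with larger k-mers. Abrupt switches in pattern suggest PCR chimeras, so discard the minority junction reads.

Then extend contigs iteratively, requiring several shared mutations per join. Unsampled gaps can only be scaffolded, and closing them needs deeper sequencing or a library from fewer templates.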